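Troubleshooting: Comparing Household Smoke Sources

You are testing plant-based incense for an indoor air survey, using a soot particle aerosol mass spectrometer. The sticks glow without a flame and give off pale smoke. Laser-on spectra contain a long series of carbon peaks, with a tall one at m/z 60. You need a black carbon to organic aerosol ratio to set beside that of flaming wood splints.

A quick total of the carbon peaks could make the incense look about ten times sootier than it is. Smoldering releases abundant organics, and the laser likely converts some into refractory carbon, seen as C₅⁺ and above.

To diagnose this, resolve C₅⁺ from C₂H₄O₂⁺ at m/z 60. Suspect charring if C₅⁺ remains prominent and C₅⁺–C₂₅⁺ approaches 90% of all cluster signal. Sharper fitting will not cure it, because these really are carbon ions.

To correct it, retain only C₁⁺, C₂⁺, C₃⁺ and C₄⁺ for both sources. Remove C₅⁺ even if your usual settings include it, as it adds the most error. Set C₁⁺ from C₃⁺ using your calibrant. Convert the nitrate-equivalent sum to black carbon by dividing by collection efficiency and the relative ionization efficiency for those ions. Take organic aerosol from the same laser-on spectra.

This remedy rests on few fuels, so confirm it for incense. Your ratio should be near thermal-optical elemental carbon divided by organic mass, estimated as 1.8 times vapor-corrected organic carbon.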